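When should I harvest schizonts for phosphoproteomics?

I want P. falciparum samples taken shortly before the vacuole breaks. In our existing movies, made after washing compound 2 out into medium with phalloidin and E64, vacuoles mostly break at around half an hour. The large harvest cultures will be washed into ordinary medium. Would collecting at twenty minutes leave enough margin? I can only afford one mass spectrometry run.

By twenty minutes, most of your schizonts may have burst. E64 blocks host rupture, but can also roughly double the time to vacuole rupture and poration, so your movies probably run late.

First film a pilot without E64, under harvest conditions at 37°C, from about four to thirty minutes after washout. Choose a harvest time just before vacuole ruptures begin in that pilot. Do not simply halve your old times, because the delay is no fixed factor. Reports from different labs are mixed, so check yours with a separate E64 dish alongside.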